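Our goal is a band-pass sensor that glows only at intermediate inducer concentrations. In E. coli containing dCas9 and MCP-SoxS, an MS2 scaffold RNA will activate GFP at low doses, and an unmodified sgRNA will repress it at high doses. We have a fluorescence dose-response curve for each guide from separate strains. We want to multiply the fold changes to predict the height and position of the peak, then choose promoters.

Multiplying assumes that the guides act independently, but both draw on one protein pool. Let D be free dCas9, A and R the free activating and repressing guides, and Ka and Kr their affinities.

At equilibrium, the complexes have concentrations Ka·A·D and Kr·R·D. Total dCas9 is D·(1 + Ka·A + Kr·R), so the activating fraction is

f = Ka·A/(1 + Ka·A + Kr·R).

Your activation curve was measured at R = 0. If Kr greatly exceeds Ka, as seems true for unmodified sgRNA, even leaked repressor shrinks f, and your predicted peak may never appear. No target site enters this expression, so a targetless guide competes too.

To bring Kr close to Ka, put both spacers on the same MS2 scaffold. Aim the repressor downstream of the promoter, where it works despite recruiting SoxS. Now f ≈ K·A/(1 + K·A + K·R), with K the common affinity. Some competition remains, so use moderate expression, low leak and sufficient MCP-SoxS.

This model is qualitative, and labs report mixed outcomes. Remeasure both curves, confirm repression, and check that inducing a targetless repressor leaves activation intact before predicting the peak.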